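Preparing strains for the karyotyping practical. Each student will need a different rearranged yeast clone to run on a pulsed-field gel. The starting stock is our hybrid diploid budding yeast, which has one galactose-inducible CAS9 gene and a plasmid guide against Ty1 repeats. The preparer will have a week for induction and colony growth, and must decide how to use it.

1. Induce in liquid 2% galactose for just 2 or 4 hours. This strain yields roughly three genome alterations per survivor, including loss of heterozygosity, whether induction lasts hours or days.
2. Plate on glucose to end induction while most cells are alive. Days on galactose kill almost all of them and leave mainly clones without CAS9.
3. Base any class calculation of rates on pulsed clones, because effective exposure under continuous induction is unknown.
4. Pick spare colonies, since some alterations will not shift a band.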